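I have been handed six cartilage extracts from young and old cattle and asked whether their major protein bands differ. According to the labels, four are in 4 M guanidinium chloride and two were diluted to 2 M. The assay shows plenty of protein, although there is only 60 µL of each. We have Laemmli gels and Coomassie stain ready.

Guanidinium precipitates dodecyl sulfate, yet enough protein can still enter a gel to give readable lanes. Cleaning up first would therefore spend time and scarce material on a step I may not need.

I want equal salt so that neighboring lanes run alike, and my target is about 3 M. For volume V at molarity C, stronger extracts take V(C/3 − 1) of water, here 20 µL. Weaker ones take V(3 − C)/5 of 8 M stock, here 12 µL. I will correct the protein loads for dilution, mix four volumes with one of 5× Laemmli buffer, boil, and load promptly.

Timing needs my closest attention. I will hold 80 V until the wells contain precipitate and the dye has entered the stacking gel, because rinsing sooner could wash away my samples. Then I will cut the power, flush the wells, and replace the running buffer in the gel compartment before finishing and staining normally.

Evidence for this is limited, so I will check for losses and shifts using known proteins with and without guanidinium in widely separated lanes.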